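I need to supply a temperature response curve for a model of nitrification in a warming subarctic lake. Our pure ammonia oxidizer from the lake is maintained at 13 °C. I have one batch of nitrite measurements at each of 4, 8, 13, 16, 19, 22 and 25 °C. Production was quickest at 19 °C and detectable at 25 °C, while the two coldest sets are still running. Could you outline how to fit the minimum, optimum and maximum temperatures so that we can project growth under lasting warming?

Before fitting anything, establish which warm rates persist through at least three passages. An organism like yours can initially run fastest at a temperature it cannot sustain, and it can go on slowing after the second passage. Your present data could put the optimum and maximum several degrees too high, making the model predict growth where the strain would fail.

1. Start triplicates at every temperature from one active culture. Use 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite, and measure nitrite on day zero. Keep your 3 °C spacing at the warm end and include uninoculated bottles.
2. Sample warm cultures about twice weekly and cold ones every two to four weeks, adjusting to their pace.
3. Regress ln(nitrite) on time over each bottle's exponential segment, and note final nitrite. Earlier, lower plateaus with increasing warmth signal inhibition even after a fast start.
4. Take 16, 19 and 22 °C and the 13 °C control through three or more passages, with identical dilution and nitrite at transfer. Include 25 °C if you intend to use it in the fit. Each passage supplies only about 2.3 doublings.
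5. Graph rate against passage number. Exclude temperatures where rate or final nitrite continues to drop relative to the control, and extend unclear series.
6. Take the fastest stable temperature as the optimum, even if it is also the warmest stable one. Tabulate short-lived activity separately.
7. Schedule a year or more for the cold end. Check small gains against the blanks and for evaporation, and count cells before claiming growth at either extreme.
8. Fit the curve, leaving out any rates that are still changing. Bracket the maximum between the warmest stable temperature and the first failing one, and carry that uncertainty into the projections.

Do not simply subtract a few degrees from your current values. The evidence for this decline comes from one long-cultivated strain and supplies no general correction. If your rates stay constant, the original 19 °C peak stands.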